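Botanists dose flower buds with potassium iodide to learn how petals develop without hydrogen peroxide. In Arabidopsis, repeated doses also raise the signal from a second oxidant, superoxide, for unknown reasons. A change in cell shape might therefore come from losing one oxidant or gaining the other.

Microbiologists use aminooxyacetate to stop an enzyme that makes hydrogen sulfide, yet treated bacteria can release more of the gas. The drug probably also stops related enzymes that consume sulfide, while other producers keep working.

The chemistry differs, but in both fields a tool is given one job and its entire effect is credited to that job.

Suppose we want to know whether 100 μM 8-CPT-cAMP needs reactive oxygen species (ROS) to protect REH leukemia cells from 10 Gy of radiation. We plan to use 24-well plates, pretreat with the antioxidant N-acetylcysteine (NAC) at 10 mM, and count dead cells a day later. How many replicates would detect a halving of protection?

Any replicate calculation assumes that the difference made by the antioxidant measures oxidant removal. If a second action also moves the readout, repetition only makes the wrong answer more precise. NAC stands where iodide and aminooxyacetate stood, and the death count, like the gas above a culture, sums every contribution.

Here, though, the extra action needs a partner. These cells tolerate NAC or 8-CPT-cAMP separately, but together the two kill about a third or more without radiation, apparently independently of scavenging. Those deaths would look like lost protection, and NAC-only wells would give no warning.

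Switch to 100 μM ascorbate for one hour, add the cAMP analog, and irradiate 45 minutes later. Pilot vehicle, analog, ascorbate and the pair, each with and without radiation, and verify that ROS fall. If the unirradiated pair is harmless at 24 hours, calculate killing as 1 − (irradiated viability / matched unirradiated viability). Protection is the analog's reduction of that value, and its size and variation between independent runs should set your replicate number.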